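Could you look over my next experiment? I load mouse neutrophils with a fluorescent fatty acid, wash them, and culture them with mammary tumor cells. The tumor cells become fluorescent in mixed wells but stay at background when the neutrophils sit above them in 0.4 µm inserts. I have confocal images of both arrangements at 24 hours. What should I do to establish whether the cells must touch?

A 0.4 µm membrane selects lipid carriers by size as well as separating cells. It may hold back large vesicles or released droplets, so dark recipients cannot establish that contact is required.

Repeat the inserts alongside unfiltered conditioned medium, matching donor-to-recipient ratios. Incubate labeled, washed neutrophils in dye-free medium for about 24 hours. Spin the medium at 300 × g for five minutes, keep any floating lipid, confirm that no cells remain, and apply it fresh. Image at 6 and 24 hours. If only the medium gives signal, contact is unnecessary and large carriers are plausible, though unproven.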